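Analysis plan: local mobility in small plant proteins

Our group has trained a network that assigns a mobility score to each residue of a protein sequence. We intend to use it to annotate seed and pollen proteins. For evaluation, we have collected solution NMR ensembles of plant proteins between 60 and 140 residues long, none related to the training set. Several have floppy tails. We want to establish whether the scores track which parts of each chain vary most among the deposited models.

The network will pass only if it outperforms a rule based on predicted secondary structure. Loops generally vary more than helices and strands, so recognizing them is enough to earn a positive correlation. Adjusting for disorder or distance from the termini leaves that advantage intact inside the folded core.

1. We will superpose each ensemble in sliding ten-residue windows to remove rigid-body motion. A residue's reference value will be its RMSD averaged over all windows containing it.

2. We will run PSIPRED and code helix as 1, strand as 2 and coil as 3. Assignments from coordinates would give this baseline information the network lacks.

3. Within each protein, we will correlate the reference with the network, the baseline, a disorder predictor and DynaMine, expressed as 1 − S². Spearman's ρ will be computed as the Pearson correlation of ranks, with the baseline's many ties given average ranks.

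4. The primary endpoint will be d = ρ(network) − ρ(baseline), calculated per protein. We will report median correlations, median d and a Wilcoxon signed-rank test. Success requires a significant difference in the network's favor, and a higher median alone will not count. Any partial correlations will include secondary structure as a covariate.

5. CABSflex, started from one experimental model per protein and scored identically, will supply a practical upper reference. We expect roughly 0.7 even with the structure known. We will tabulate the fractions reaching 0.6 (very good) and 0.7 (excellent).

6. We will inspect strongly negative cases for disulfides and bound cofactors, and compare methods protein by protein. If their strengths differ, we will assess a combination by cross-validation.

The score thresholds rest on limited evidence from small proteins, so our CABSflex results will serve as a check on them. Conclusions will concern the ranking of local ensemble variability. Because spread also reflects sparse restraints, amplitudes and timescales would require data such as relaxation measurements.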